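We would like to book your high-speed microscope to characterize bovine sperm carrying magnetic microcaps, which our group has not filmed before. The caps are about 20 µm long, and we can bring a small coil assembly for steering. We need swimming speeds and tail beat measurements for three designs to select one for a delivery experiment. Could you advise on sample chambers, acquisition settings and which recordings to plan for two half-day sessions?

I suggest using the first session to establish conditions and the second to compare the designs.

Use chambers about 50 to 100 µm deep, made from coverslips and spacers, since standard 20 µm semen chambers can pinch the caps. Precoat with 1% BSA to limit sticking, seal against drift, and hold at 37 °C. Start with 1 to 2 million sperm/mL in HEPES-buffered TALP with BSA.

For speed, use 10× phase contrast at 50 to 100 frames/s for 5 to 10 seconds. For tail beat, use 20× or 40× at 400 to 500 frames/s for 2 seconds, with exposures of 0.5 ms or less to avoid blur.

Rank the designs in the field you will use for delivery, by progress along the intended direction. A static 5 to 10 mT field can make capped bull sperm roughly 1.6 times as fast at the same beat frequency, probably because restraining the head's wobble changes the tail's waveform.

I would record in this order:

1. Begin session one with a stage micrometer and free sperm, then check coil clearance and sample temperature with the current on.
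2. Film empty caps with the field on and off to reveal flow or magnetic pulling. About 5 mT is a reasonable start for steering.
3. Film five to ten coupled swimmers per design, each with the field off, on and off again to check the gain for your caps. Analyse speed, beat frequency and distance per beat before returning.
4. In session two, aim for 20 to 30 speed tracks per design with the field on, with tail recordings for at least ten. Alternate designs, match the time since thawing, and include free sperm from each chamber as a reference. Use three straws if possible, splitting each across all designs.
5. Finish each sample with a few 90° turns, and count coupled, empty and stuck caps. Reliable coupling and steering may matter more for delivery than top speed.

If coupling is rare, mix at a higher concentration and dilute before filming. If tails leave focus, follow cells near the coverslip. If delivery will be in viscous fluid, compare the designs at that viscosity, since the ranking may change.

Please send the coil dimensions and preferred dates, and bring spare straws and a 1 TB SSD. Rehearsing the coupling beforehand will save the most microscope time.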